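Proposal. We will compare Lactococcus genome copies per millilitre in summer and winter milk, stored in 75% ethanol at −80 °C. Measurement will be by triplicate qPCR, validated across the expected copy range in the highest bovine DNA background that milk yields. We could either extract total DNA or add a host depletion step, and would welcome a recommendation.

Review. A selective step after a damaging treatment is easily written off, although signals often persist through handling that should destroy them. Preparations of cell-derived vesicles, for instance, can still give fluorescent spots after detergent meant to dissolve them, for reasons unknown. Likewise, bacterial DNA in ethanol-stored milk can survive host depletion, and overlooking this can leave a rare organism buried under cow reads in shotgun sequencing.

That benefit matters when host and target compete for the measurement. This project counts copies with an assay already validated against the host background. However well the bacterial DNA survives, depletion cannot add a copy or improve the seasonal comparison. I recommend total extraction, followed by qPCR as planned.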